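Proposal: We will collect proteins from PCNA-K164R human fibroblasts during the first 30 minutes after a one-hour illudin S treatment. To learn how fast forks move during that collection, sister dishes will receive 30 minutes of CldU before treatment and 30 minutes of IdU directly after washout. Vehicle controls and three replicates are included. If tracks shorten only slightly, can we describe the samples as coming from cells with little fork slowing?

Review: A reading this early raises a familiar concern, since a response that develops slowly can be mistaken for a weak one. Illudin S's effect does grow for hours after washout, probably because the drug needs activation. Anyone assessing damage tolerance should give CldU first and wait three drug-free hours before IdU, at the expense of joined tracks.

But a delay misleads only when the conclusion extends beyond the period observed. This proposal asks about the half hour of protein collection, and the IdU pulse covers exactly that. Later slowing cannot change how far forks moved then. I support the schedule as written. Add IdU directly after washout, compare with vehicle, and, if shortening is slight, report little slowing during collection.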